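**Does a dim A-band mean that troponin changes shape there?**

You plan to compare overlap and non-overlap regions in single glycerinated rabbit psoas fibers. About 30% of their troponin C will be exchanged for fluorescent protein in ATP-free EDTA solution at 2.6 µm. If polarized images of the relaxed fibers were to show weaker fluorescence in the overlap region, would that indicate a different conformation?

These images arise from partial exchange in rigor, which distributes label unevenly. Troponin C ends up brighter in the I-band, and regulatory light chain near the thick filament's center. A dim A-band therefore need not reflect conformation. Laboratories report differing results, so test your own profile.

1. Note sarcomere length during exchange and determine your point spread function (PSF).
2. Convolve (⊗) a uniform labeling model with the PSF and compare it with total intensity. Keep density ρ uniform if it fits, and otherwise estimate ρ zone by zone.
3. Combine the four parallel and perpendicular excitation–emission measurements to obtain P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's angle from the filament axis. This key step separates the labeled molecules' orientation from their brightness.
4. Fit observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], allowing adjustable nonspecific binding that starts at 10%. Confirm any zonal difference under both density models.

Expect flat P2 for relaxed troponin C, and do not report dimness alone as a conformational change.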